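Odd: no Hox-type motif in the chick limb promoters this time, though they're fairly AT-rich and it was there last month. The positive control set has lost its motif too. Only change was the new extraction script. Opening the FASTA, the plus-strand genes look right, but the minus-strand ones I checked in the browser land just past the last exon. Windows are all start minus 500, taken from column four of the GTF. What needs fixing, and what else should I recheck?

The script is ignoring strand. Column four is always the lower coordinate, so for minus-strand genes it marks the 3' end, and roughly half your windows are downstream sequence. Their transcription start is in column five.

Read the strand from column seven. In GTF coordinates, use start minus 500 to start minus 1 for plus-strand genes, and end plus 1 to end plus 500, reverse complemented, for minus-strand genes. Alternatively, convert to six-column BED (subtracting 1 from the start only), run bedtools flank with -l 500 -r 0 -s and your chromosome sizes, then bedtools getfasta with -s.

Then recheck in this order:

1. Confirm that you use gene or chosen transcript rows only, giving one window per gene, and that the GTF and genome assembly match.
2. View a few windows from each strand in the browser, and compare the sequences with last month's FASTA. They should be essentially identical.
3. Regenerate the background and positive control sets, plus anything else the new script has produced.
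4. Run the positive control with last month's settings, then the limb set once the control motif returns.

I'd expect both motifs to come back. Because Hox sites are themselves AT-rich, confirm the enrichment against GC-matched chick promoters before relying on it. Keep one gene from each strand as a permanent test for the script.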